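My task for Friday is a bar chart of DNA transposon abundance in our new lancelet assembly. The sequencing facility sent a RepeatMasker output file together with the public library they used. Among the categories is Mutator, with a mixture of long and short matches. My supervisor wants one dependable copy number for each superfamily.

Most people would start by raising the score cutoff and merging fragments. That would leave me with tidier hits bearing the same, possibly mistaken, library name. Instead, I'll translate each Mutator consensus in six frames and see whether it aligns with independent, trusted Mutator transposases across the DDE residues and adjacent conserved blocks. My bar will include only families that do, plus relatives linked to them by termini and target site duplications. Should all fail, I'll print "none confirmed" there and put the raw figure in the caption, without claiming absence.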